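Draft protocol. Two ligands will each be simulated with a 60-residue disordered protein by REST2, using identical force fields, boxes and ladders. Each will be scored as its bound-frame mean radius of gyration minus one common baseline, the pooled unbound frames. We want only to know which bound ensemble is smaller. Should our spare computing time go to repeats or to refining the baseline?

Comments. Force-field differences often spoil such comparisons, but these runs share their settings.

More interesting is a baseline drawn from what binding leaves behind, which can be skewed, probably because ligands capture compact shapes. Unbound frames can run about 1 Å larger than a ligand-free simulation, so both scores might exaggerate compaction.

For that to affect a ranking, however, the error must differ between the scores. You subtract the same number from both, and it cancels exactly. Spend the time on repeats.

1. Run independent repeats for each ligand.
2. In the unscaled replica, select frames with protein–ligand heavy atoms within 6 Å.
3. Subtract one bound mean from the other, combining their errors in quadrature.
4. Rank the ligands if the difference clearly exceeds its error.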